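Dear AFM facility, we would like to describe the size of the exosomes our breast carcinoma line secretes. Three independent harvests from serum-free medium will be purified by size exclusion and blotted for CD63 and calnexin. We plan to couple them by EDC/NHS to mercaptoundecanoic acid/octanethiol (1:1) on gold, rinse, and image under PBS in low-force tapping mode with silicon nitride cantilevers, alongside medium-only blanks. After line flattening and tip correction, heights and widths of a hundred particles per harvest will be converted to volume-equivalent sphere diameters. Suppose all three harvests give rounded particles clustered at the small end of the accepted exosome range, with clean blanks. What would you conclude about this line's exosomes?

Agreement among three harvests would show that the result is reproducible, but every harvest passes through the same capture and imaging steps. The question is whether those steps could consistently produce small particles.

Several familiar explanations are reasonably controlled. Serum-free medium and clean blanks argue against medium particles or surface debris. Imaging in PBS avoids drying, low force limits compression, and tip correction reduces lateral broadening. Simple flattening is also accommodated by a volume-equivalent diameter, provided the vesicle retains its volume. CD63 with little calnexin would support vesicle enrichment, although it cannot identify each imaged object or prove endosomal origin.

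The surface is harder to dismiss. Activated carboxyl groups anchor vesicle proteins at many points, while the octanethiol adds hydrophobic character that can promote membrane spreading. Strong adhesion can make vesicles lose water or rupture. Larger vesicles generally deform more readily, and those that collapse into low patches may be excluded from counting or obscured by line flattening. Rounded survivors would then be disproportionately small, and any that had lost volume would appear smaller still.

Capture can add bias in the same direction. Small particles diffuse to the surface faster, while large, weakly attached ones experience more drag during rinsing. Blanks contain no vesicles and so cannot reveal these losses, and the blots describe the bulk preparation rather than the fraction retained on gold.

The supportable conclusion is that the preparations contain small particles consistent with exosomes, with the measured sizes applying to those that bind and remain rounded. There is a substantial risk that this understates the sizes secreted, although the magnitude is uncertain. Before describing this line's exosomes as characteristically small, the one addition should be cryo-electron microscopy of the same preparations before coupling. Matching sizes for membrane-bounded particles would support that description, whereas a larger population would point to bias from immobilization.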